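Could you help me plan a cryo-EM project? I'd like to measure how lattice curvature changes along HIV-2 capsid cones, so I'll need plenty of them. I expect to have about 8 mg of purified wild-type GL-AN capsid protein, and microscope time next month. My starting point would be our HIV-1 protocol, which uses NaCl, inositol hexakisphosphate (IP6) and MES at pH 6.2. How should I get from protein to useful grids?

Change both the salt and the pH. Your protein assembles poorly or not at all in NaCl. Glutamate with IP6 starts it within minutes, but at pH 6.2 you'd get mostly spheres.

Incubate 200 µM protein for an hour at 37 °C in 1 M potassium glutamate, 50 mM potassium HEPES (pH 7.0) and 1 mM IP6. Expect cones, tubes and some spheres.

Since labs' outcomes vary, also pilot that mixture with 1 M sodium glutamate, 1 M NaCl or 3 M NaCl as the salt. Screen by negative-stain EM, then freeze whichever gives the best cones.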